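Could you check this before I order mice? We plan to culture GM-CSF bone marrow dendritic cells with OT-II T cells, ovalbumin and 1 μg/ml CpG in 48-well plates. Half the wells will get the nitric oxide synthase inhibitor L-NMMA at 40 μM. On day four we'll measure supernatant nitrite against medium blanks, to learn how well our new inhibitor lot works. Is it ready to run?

A design with a single blocker makes me ask whether anything else can sustain the measured outcome, because a surviving route can make a successful block look useless. That happens to proliferation in these cultures. CpG induces both nitric oxide and prostaglandin E2, so L-NMMA barely restores T cell division unless 10 μM indomethacin is also present.

For such masking to affect you, however, the second route would have to supply your signal. You are measuring nitrite, a breakdown product of nitric oxide itself, and prostaglandin synthesis doesn't produce it. Nitrite will report the inhibition even if the T cells stay arrested.

So yes, run it with L-NMMA alone. Prepare the Griess standards in culture medium, subtract your blanks, and compare treated with untreated wells.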